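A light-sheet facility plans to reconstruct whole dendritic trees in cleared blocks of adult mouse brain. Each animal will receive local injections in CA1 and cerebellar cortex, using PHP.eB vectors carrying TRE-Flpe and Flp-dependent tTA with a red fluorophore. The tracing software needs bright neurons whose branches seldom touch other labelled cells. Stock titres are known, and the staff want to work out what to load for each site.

The software sees only cells in which leaked Flpe has recombined an amplifier and started tTA feedback. Clearing cannot reveal a cell that never switched on.

The number visible therefore equals the number infected multiplied by the probability of switching. That probability rises with driver copies, but also depends on each cell type's promoter activity and TRE leak. It follows that one tube cannot be assumed to serve both sites. CA1 suits driver:amplifier ratios of 1:10,000–1:1,000, whereas Purkinje cells need around 1:30.

Switching also requires both genomes in the same cell, so diluting everything cuts it disproportionately. Fix the amplifier at 60% of the volume and solve for the driver alone:

Dilution factor = (driver titre × driver volume) ÷ (desired ratio × amplifier titre × amplifier volume).

With equal titres, 1 µl of driver and 3 µl of amplifier in a 5 µl mixture, this gives tenfold for 1:30 and 1,000-fold for 1:3,000.

The cerebellar value is provisional. Test threefold either side, inject 250 nl, and check off-centre arbor separation in sections at three weeks before clearing valuable samples.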